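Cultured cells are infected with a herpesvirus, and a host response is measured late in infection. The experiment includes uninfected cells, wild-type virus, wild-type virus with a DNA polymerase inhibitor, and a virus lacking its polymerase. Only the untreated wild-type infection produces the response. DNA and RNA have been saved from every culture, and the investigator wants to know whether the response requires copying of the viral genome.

Most people would first compare the drug with the deletion and treat their agreement as proof. Consider, though, how viral RNA accumulates. Roughly,

viral RNA = templates × transcription rate per template × RNA lifetime.

Both interventions reduce the first factor. A response that needs replication will disappear, but so may one that merely needs plentiful viral expression. The two explanations predict the same data.

To separate them, hold templates at input while raising output per template. In HSV-1, an ICP4 mutant does this, since it cannot replicate but overproduces immediate-early transcripts. Run it beside the original conditions, verify its block by genome qPCR, and measure the response in two ways.

Next, measure the left side of the equation. Add spike-ins to equal amounts of total RNA before ribosomal depletion, confirm steady rRNA, and calculate

abundance = viral reads ÷ spike-in reads × 1,000,000.

Library size is an unsuitable denominator because host shutoff varies.

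One verified nonreplicating inducer disproves a strict requirement, although it does not prove that RNA amount is the cause. If none induces, dependence stays confounded unless some reach the RNA levels of inducing infections.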